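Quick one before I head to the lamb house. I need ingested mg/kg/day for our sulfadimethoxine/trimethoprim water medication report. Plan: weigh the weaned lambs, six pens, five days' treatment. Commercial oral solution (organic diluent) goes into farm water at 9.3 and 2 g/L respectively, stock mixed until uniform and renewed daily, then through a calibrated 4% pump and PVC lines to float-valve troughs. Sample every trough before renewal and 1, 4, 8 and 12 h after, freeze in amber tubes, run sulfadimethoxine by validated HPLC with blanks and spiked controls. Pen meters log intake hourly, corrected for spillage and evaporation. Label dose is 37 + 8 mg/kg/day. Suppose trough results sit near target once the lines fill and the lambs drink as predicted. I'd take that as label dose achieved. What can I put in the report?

The arithmetic holds: a 4% dilution gives 372 mg/L sulfadimethoxine and 80 mg/L trimethoprim, which supplies about 37 and 8 mg/kg/day if lambs drink 100 mL/kg. However, measuring one drug vouches for the other only if both travel together from stock tank to trough.

Several possible losses look minor. Neither drug is lipophilic enough to make heavy uptake by PVC likely. Daily renewal limits degradation, amber tubes protect the samples, and timed sampling captures dilution by water already in the troughs. Bitterness could reduce drinking, but the corrected meters would record that.

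The water used for the stock matters more, because it also dilutes the organic solvent that keeps trimethoprim dissolved. Trimethoprim dissolves in plain water to roughly 0.4 g/L, so the stock holds about five times that limit. Acidity would help, but soluble sulfonamide formulations are usually alkaline, keeping sulfadimethoxine ionised while leaving trimethoprim as its poorly soluble free base. The remaining solvent may not bridge the gap. A stock that looks uniform after mixing could therefore deposit crystals over the following hours. Although 80 mg/L would dissolve at the trough, settled drug may never get there, or may arrive in surges. Sulfadimethoxine could read on target throughout, and its spiked controls would reveal nothing about this.

As planned, the report can give pen-average sulfadimethoxine intake, calculated from measured concentrations, matching water intake and body weight, and say that it was near the label dose. Trimethoprim can appear only as a nominal dose with delivery unverified.

Trimethoprim underdosing is a likely enough risk to withhold the statement that the combined label dose was achieved, although its size depends on formulation, pH and temperature. Make one change: assay trimethoprim in the same timed trough samples, with the method validated for it, and calculate each drug's intake separately. Claim the full label dose only if both results support it.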